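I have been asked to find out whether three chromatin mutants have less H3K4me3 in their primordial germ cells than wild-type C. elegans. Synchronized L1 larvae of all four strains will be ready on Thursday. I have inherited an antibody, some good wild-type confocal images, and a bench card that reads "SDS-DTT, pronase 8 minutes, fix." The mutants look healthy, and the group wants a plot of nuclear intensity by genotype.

If I gave everything 8 minutes, I could report a lost histone mark in a mutant that the antibody never entered. Even without known cuticle defects, some strains need 7 minutes and others 15–30. Genotype won't tell me which, and a long digestion for all could destroy the fast ones. I need to stop each tube by its appearance, starting with a pilot of every strain.

I'll use matched pellets of about 5 µL, never above 40 µL, since bigger ones seem to digest faster. After a water wash, each gets exactly 2 minutes in 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose). I'll add 800 µL egg buffer, spin for 1 minute at 16,000 × g, and wash five times in egg buffer.

Next comes 100 µL of 15 mg/mL pronase E in egg buffer at room temperature, with a few passes through a 25-gauge needle each minute. Here is where my attention belongs. Every few minutes, I'll examine 1–2 µL from every tube under the dissecting microscope. **Once fragments and single cells, like dust at 100×, start increasing, that tube is done.** Cells must still have their neighbors.

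I'll quench with 900 µL L-15 containing fetal bovine serum, note the time, spin for 3 minutes at 1,300 × g, wash twice in that medium, and fix. If a strain is still intact at 30 minutes, I'll count blank staining as a technical failure, so I should ask about independently made backups.

After confirming somatic staining, I'll divide each germ nucleus's mean intensity by that of its nearest somatic nucleus in the same slice and average per worm. That assumes these mutations spare somatic H3K4me3. The timings come from one lab, and their effect on staining wasn't systematically tested, so I'll also plot ratios against digestion time across one strain's replicates.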